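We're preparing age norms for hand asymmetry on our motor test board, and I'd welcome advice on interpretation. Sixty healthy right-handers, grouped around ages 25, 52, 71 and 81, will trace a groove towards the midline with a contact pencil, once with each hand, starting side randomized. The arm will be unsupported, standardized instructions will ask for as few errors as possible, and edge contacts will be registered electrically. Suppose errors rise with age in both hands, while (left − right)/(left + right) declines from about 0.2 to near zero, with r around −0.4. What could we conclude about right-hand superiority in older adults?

Your index can fall simply because its denominator grows. With an unsupported arm, age-related unsteadiness could add contacts to both hands while leaving the gap unchanged. For example, 15 left and 10 right errors give 0.2, whereas 30 and 25 give about 0.09. Reaching 0.02 that way would take a tenfold rise in total errors, which seems unlikely in healthy volunteers. Dilution could therefore explain part of the decline, but a value truly near zero would suggest that the gap itself narrows. The raw left-minus-right differences will show how much.

Speed also matters, since people can trade time for accuracy, and a long scrape may register as a single contact. General slowing would affect both hands, though. To erase a 1.5-fold difference, older participants would need to pace their hands quite differently or ride the edge for much of the groove. Neither seems likely when they are asked to minimize errors, but recording completion time and contact duration is worthwhile.

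You could conclude that the relative right-hand advantage in tracing accuracy is smaller in older adults, with little evident on average in your oldest group. As errors rise in both hands, this reflects proportionally greater worsening of the right hand. It applies to this task and to differences between age groups, and does not establish a change in hand preference or brain lateralization. Age explains only about 16% of the variance, so with roughly fifteen people per group, present the norms as provisional and include each hand's raw scores.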